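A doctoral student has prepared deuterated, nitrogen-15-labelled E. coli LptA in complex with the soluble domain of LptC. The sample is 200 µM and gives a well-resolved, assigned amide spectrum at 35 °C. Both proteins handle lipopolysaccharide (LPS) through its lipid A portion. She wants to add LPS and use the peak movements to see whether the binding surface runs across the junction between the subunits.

Use smooth LPS, titrating from 0.1 to about 0.8 mg/mL. Fast exchange averages free and bound positions, giving Δδ = Δδmax × [L]/(Kd + [L]), with [L] the accessible free ligand. Poorly soluble rough LPS can leave [L], and hence Δδ, negligible even in detergent. O-antigen improves dispersal, so small, unsaturated shifts become measurable.

Micelles nevertheless remain and tumble slowly, which probably explains why some proteins lose entire domains' signals at 0.2–0.5 mg/mL. Therefore compare intensities with the LPS-free spectrum at every step. Only one serotype underpins this advice, so confirm that shifted residues form a patch.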